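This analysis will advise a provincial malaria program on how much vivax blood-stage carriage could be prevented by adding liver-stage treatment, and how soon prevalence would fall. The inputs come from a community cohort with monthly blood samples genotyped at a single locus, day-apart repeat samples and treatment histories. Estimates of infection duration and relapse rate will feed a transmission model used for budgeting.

We will not pass the fitted posterior straight to the forecast. Single-locus relapse models tend to divide persistent infections into brief, frequently relapsing episodes. Carrying that forward could exaggerate both the relapses prevented and the speed at which untreated blood infections disappear.

We will estimate acquisition, detectability, Weibull duration, relapse and liver clearance by MCMC over infection histories, accounting for drug exposure and using the repeats for the detection prior.

We will then simulate the cohort across durations up to several times the estimate, crossed with shapes, detectabilities and relapse rates, and refit without altering priors. Every combination yielding estimates like ours will enter the forecast as a complete set, keeping duration and relapse rate paired. Run lengths, a relapse-free fit and thinned visits will serve as cross-checks.

Unless long durations are recovered, fitted duration and time to relapse will be treated as probable lower bounds, and the budget will cover scenarios beyond their upper credible limits. Because evidence for this bias comes from one model family, our simulations will set that range.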